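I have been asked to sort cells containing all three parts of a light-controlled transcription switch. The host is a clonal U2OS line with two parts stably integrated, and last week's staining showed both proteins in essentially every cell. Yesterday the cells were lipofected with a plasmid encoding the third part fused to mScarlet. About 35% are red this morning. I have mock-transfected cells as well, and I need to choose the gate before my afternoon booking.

Can red stand for all three parts? I would doubt it if they had arrived on three transient plasmids, because only about half of expressing cells might then show the full set, and each plasmid would need its own reporter. But this clone already expresses two parts throughout the population. Only one plasmid is transient, and its product is itself the red protein, so one color is enough. I will gate live singlets, set the threshold on the mock cells, collect the red population and rerun a little to confirm purity.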